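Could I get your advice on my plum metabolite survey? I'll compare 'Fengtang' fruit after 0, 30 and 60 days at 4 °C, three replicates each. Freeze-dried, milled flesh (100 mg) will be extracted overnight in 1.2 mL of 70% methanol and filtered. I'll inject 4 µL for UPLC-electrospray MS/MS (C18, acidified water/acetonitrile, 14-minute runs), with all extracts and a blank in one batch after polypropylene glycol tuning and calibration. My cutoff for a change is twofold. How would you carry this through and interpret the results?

Your comparison relies on each compound responding similarly across extracts. Polypropylene glycol calibration sets the mass axis but does not correct drift between injections. However, nine extracts and a blank take under three hours, and drift on a settled instrument is likely to be roughly 5–20%, far short of twofold. Retention shifts should be small enough to align.

Storage also changes the background sugars and acids, so ion suppression may not cancel exactly. With the same tissue throughout, a twofold difference is unlikely for most peaks, though compounds eluting near the solvent front deserve a dilution check. Freeze-drying removes differences in water content, and respiratory loss of dry matter at 4 °C should be much too small to matter.

I would go ahead. Freeze each time point promptly, hold it at −80 °C, and extract everything together. Randomise injection order, with a pooled extract at the start, middle and end. Align and integrate peaks, discard those prominent in the blank or varying by more than about 30% in the pool, and compare each compound across days. Consistent changes above twofold can be read as real changes in relative abundance per dry mass during cold storage. Treat spectral matches as tentative until confirmed with standards, and avoid comparing amounts of different compounds by peak area.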